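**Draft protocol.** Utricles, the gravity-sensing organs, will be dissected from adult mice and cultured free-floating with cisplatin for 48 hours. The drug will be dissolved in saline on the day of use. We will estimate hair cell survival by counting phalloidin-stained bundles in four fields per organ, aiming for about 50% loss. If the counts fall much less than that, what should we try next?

**Comments.** Many would blame stale or solvent-inactivated cisplatin, but a fresh saline solution makes that unlikely.

Notice instead that whole cells are being inferred from one sturdy component, after ample time for breakdown. A signal that can exist without its source makes the source seem more plentiful than it is. Root biologists meet this when a fluorescent reporter leaks into neighbouring cells, enlarging the apparent territory of a gene's activity.

In neonatal cochlear explants, cisplatin can remove a hair cell's body and leave its bundle standing. If utricles do likewise, you would underestimate the damage and might raise the dose needlessly. That is only a suspicion in adult tissue, and the cochlear effect is modest, so it may not explain a large shortfall. Cells that survive without bundles could even reverse the error.

1. Repeat the same dose with controls, staining with phalloidin and an antibody against myosin VIIa.
2. Follow each bundle down through individual confocal planes.
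3. Tally bundles with bodies, bundles without bodies, and bodies without bundles.
4. Count only the first class as intact, relative to controls, and report the last as possibly living.
5. Raise the dose only if too many cells still remain.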